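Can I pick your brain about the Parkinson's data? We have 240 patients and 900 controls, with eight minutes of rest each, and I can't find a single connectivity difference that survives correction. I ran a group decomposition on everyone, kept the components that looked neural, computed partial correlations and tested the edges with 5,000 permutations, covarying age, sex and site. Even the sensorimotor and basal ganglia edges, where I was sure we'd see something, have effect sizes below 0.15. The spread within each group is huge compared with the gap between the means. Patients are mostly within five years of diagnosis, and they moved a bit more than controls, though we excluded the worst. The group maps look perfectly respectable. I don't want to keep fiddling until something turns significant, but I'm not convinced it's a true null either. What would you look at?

My best bet is that the edge effects really are small, and diluted by noisy measurement and mixed patients. Your sample has good corrected power only at around d = 0.35. First, check that age shows clear effects in controls. If it doesn't, inspect subject ordering, registration and denoising. Otherwise, I'd look at these in order:

1. Check medication state, since levodopa can partly normalise connectivity. Separate on and off scans if possible, and relate patients' connectivity to motor scores, aligning hemispheres by the affected side.
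2. Measure split-half reliability, because partial correlations from eight minutes are noisy. If it's poor, use stronger regularisation or full correlations, which also retain shared network changes.
3. Test spatial maps and amplitudes using dual regression or PROFUMO. Differences within a network won't necessarily appear in edges between networks.
4. See whether the striatum is one component. If so, use a posterior putamen seed, since early dopamine loss is concentrated there.
5. If you used PROFUMO and have only a few dozen modes, merged subnetworks may be creating spurious edges that inflate the spread. Try stochastic PROFUMO with 100 to 150 modes, check that the extra ones aren't empty or artefactual, and judge the fit by cross-validated age prediction in controls.
6. Add mean framewise displacement as a covariate, and check that each site contributes both groups.

Write down two or three tests before running them, and correct across them. As a fallback, one cross-validated ridge classifier, with confounds handled within folds, can detect weak distributed effects. If that also finds nothing, report the null with confidence intervals and equivalence tests.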